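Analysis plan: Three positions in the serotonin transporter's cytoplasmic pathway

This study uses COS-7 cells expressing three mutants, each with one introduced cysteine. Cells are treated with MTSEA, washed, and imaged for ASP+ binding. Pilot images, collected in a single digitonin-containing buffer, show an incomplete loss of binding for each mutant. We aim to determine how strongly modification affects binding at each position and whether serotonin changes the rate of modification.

Observed inhibition is the product of the fraction of transporters modified and the fractional loss of binding caused by modification. It measures the latter only when modification is complete. Because millimolar MTSEA may barely reach cytoplasmic sites in poorly permeabilized cells, we will not estimate effects or rates from the pilot images.

The outcome will be plasma membrane fluorescence with 10 μM ASP+, excluding intracellular signal and subtracting fluorescence in 10 μM fluoxetine. Uptake is unsuitable because it does not survive permeabilization.

The first analysis, on which all others depend, will fix the digitonin dose. Each mutant will receive 1 μM to 5 mM MTSEA for five minutes at 0, 10, 15, 20, 25 and 35 μg/mL digitonin, followed by washing. Each curve will be normalized to reagent-free cells at its own detergent dose. We will select the lowest dose that yields maximal inhibition, extending the range if inhibition is still rising. Guidance on dose rests on little evidence and may not transfer to these cells.

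The dose will be accepted only if detergent alone nearly eliminates APP+ accumulation while preserving membrane-confined ASP+ binding, preferably more than half the original signal. A mutant will be considered partly active after modification only if its inhibition plateaus with respect to both digitonin and MTSEA. Agreement among replicates will not count as evidence of complete modification.

Rate constants will be calculated as k = ln(2)/(t × IC50), where t is 300 seconds and IC50 is molar. The parent construct will be tested at the selected dose, and its reaction will be disregarded only if it is far slower than the mutant's.

Finally, serotonin with NaCl will be compared with NaCl alone. Serotonin will be present only during modification, and all samples will be imaged in a common buffer. An increased rate will be taken to suggest a more open cytoplasmic pathway. Binding loss will not be interpreted as substrate contact.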